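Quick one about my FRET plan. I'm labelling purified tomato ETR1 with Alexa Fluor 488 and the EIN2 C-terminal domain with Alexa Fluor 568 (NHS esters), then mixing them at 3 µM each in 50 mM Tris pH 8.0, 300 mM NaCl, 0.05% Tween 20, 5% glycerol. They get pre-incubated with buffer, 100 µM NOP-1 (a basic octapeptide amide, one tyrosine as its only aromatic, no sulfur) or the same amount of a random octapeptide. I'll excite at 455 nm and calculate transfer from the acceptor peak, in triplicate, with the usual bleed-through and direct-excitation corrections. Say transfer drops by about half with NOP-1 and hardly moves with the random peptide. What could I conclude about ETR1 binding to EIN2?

A weaker acceptor signal could arise if NOP-1 quenched the dyes without separating the proteins. Tyrosine can quench Alexa Fluor 488, but even diffusion-limited collisions at 100 µM, over a lifetime of roughly 4 ns, would remove less than 1% of the emission. Static quenching would require a large fraction of the dye to be bound by peptide. Although the peptide is cationic and the dyes are anionic, such binding is unlikely in 300 mM NaCl. NOP-1 also lacks tryptophan and sulfur-containing residues and does not absorb at 455 nm, so direct optical effects are a poor explanation for a halving.

The other consideration is that transfer depends on geometry as well as the amount of complex. Near the Förster distance, moving the dyes roughly a nanometre apart could halve it. However, NHS labelling scatters dyes over many lysines, averaging distances and orientations, so a substantial rearrangement would be needed. Fewer complexes is the simpler explanation.

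The result would therefore support the conclusion that ETR1 and the EIN2 C-terminal domain associate directly in vitro and that NOP-1 interferes with this association, most likely by reducing binding. The random octapeptide shows that this is not a general effect of adding peptide, although it separates sequence from charge only if it is similarly basic. Half the transfer suggests roughly half as much complex under these conditions. It does not imply a twofold change in affinity or identify which protein NOP-1 binds.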